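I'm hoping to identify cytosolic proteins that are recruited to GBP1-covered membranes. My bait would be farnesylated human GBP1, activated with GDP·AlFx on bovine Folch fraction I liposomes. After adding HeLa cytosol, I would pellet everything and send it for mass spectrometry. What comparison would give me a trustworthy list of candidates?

The standard comparison is against bare liposomes, but it would count partners of free GBP1 polymers as coat partners. Those polymers are the main product beside Folch, and they pellet unaided. Prepare your bait on brain polar lipid, which GBP1 does coat. As reports from different labs are mixed, confirm by electron microscopy that your vesicles have a protein fringe, using an activated, liposome-free reaction for reference. Then add cytosol to coated vesicles, bare vesicles and that reaction, and prioritize proteins enriched with the coats over both controls.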